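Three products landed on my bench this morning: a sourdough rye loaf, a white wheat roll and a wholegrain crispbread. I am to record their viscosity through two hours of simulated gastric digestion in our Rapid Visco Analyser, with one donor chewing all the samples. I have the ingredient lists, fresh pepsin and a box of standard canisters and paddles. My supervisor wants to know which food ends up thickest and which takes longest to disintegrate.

The canister needs attention first. Each food will arrive as one saliva-bound lump, and a smooth wall lets the paddle tow it around. I could collect tidy curves that say little about the digest. Shaving the paddle is tempting as a guard against jams, but would probably slow breakup further.

My plan is therefore as follows.

1. I will leave the paddle intact and fit three plastic baffles of 1 × 1 × 50 mm upright on the wall, 120° apart. The lump can then break against them in a gap of about 1 mm. They must clear the paddle and stay attached in warm acid.
2. I will throw away three initial boluses to let chewing and saliva flow steady, then find each food's bolus dry matter.
3. I will calculate bolus grams as 3.1 divided by the dry matter fraction. Water up to about 12.4 g gives 25% solids, and a 1:1 dilution with gastric fluid, including pepsin and acid for pH 3, gives 12.5%.
4. I will pilot at 37 °C and 120 rpm and look at the paddle myself, since the settings rest on little evidence and a quiet trace cannot prove breakup. If a lump rides along, I will adjust baffles or speed, then hold both constant.
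5. I will randomise nine runs, three per food, recording every second for the full 120 minutes.
6. I will add bicarbonate to neutralise each digest and wet-sieve it before going home, from about 3 mm down to 0.25 mm.

I expect the baseline to drop for roughly five minutes and perhaps climb as components hydrate. Its final value gives a comparative viscosity only. I will preserve the spikes, which probably signal trapped fragments, and use their end as a rough ranking of disintegration. Cohesive crispbread may keep spiking for over an hour, so that alone is no reason to abort.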